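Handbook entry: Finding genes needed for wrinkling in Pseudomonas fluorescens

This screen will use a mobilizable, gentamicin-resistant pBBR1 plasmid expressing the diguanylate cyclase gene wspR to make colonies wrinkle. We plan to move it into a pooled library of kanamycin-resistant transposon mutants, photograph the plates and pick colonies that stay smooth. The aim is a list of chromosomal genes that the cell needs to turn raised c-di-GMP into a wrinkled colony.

Picking smooth colonies would also collect any cell whose cyclase construct has stopped working. In Pseudomonas putida, some pBBR1 plasmids bearing another cyclase gene, rup4959, are reported to emerge rearranged from electroporation but not from conjugation. That may not apply to wspR in P. fluorescens, but it justifies checking.

1. Sequence the plasmid stock and confirm that it wrinkles the parent strain. Fix the medium and scoring time now, so that all candidates face the same test.

2. Test the counterselection. The recipient must grow on nitrofurantoin at 100 µg/mL while both E. coli strains fail. This concentration is borrowed from P. putida, so choose another agent if necessary.

3. Deliver the plasmid by triparental mating, a reasonable starting route. Combine 0.75 mL each of overnight library, E. coli donor and E. coli pRK600 helper cultures. Pellet, rinse and resuspend in 50 µL of LB. Leave on a 0.45 µm filter overnight at 30°C, or cooler if your strain requires it. Resuspend in 10 mL of M9 and plate on the counterselective agent plus gentamicin, starting at 50 µg/mL.

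4. Extract plasmid from every smooth candidate, whatever the delivery route. Sequence it or digest it beside the stock. Sequencing is preferable because a single codon change can disable a cyclase without shifting a band.

5. Grow each candidate without gentamicin, find sensitive colonies and confirm plasmid loss by extraction. Then mate in fresh plasmid. This is the decisive step, because it separates the host from the plasmid copy it first received.

6. Streak at least 50 exconjugants beside the plasmid-bearing parent. If a mutant yields two colony types, a single pick would conceal that.

7. Map and complement mutants that remain smooth, because the insertion itself may not be responsible.

Enter a gene on the list only when smoothness survives replacement with an intact plasmid and complementation clearly restores wrinkling.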